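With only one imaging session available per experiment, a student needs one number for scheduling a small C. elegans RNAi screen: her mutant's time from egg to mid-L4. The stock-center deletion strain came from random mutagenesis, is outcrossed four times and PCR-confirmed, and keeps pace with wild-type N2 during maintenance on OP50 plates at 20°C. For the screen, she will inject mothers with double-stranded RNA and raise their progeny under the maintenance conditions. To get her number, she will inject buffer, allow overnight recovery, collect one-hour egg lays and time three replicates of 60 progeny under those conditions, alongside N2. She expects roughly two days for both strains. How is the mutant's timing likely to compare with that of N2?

The best evidence we have is that the mutant already keeps pace with N2 on the same food at the same temperature. Maintenance is a coarse clock and could hide a few hours, but a large delay would show up as plates that were repeatedly behind. One-hour lays with three replicates of 60 should reveal any smaller lag that matters for booking a microscope.

Could the strain's history surprise her? Four outcrosses can leave background mutations, especially near the deletion, and PCR doesn't exclude them. But those mutations are already in the animals that keep pace, and they'll be in the screen too. She needs the timing of this strain, whatever its genetic cause.

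Then I'd wonder whether the screen changes the conditions. Feeding RNAi would bring different bacteria and plates, which could expose a diet-dependent delay, but she's injecting and staying on OP50. Injection can stress the mothers, and retained eggs are older when laid, so they seem to develop faster. Still, she allows overnight recovery, and the buffer injection builds any lingering effect of handling into her number. If the mutant normally lays slightly older eggs, that gets built in as well.

That leaves the double-stranded RNA itself. Particular knockdowns may slow development, perhaps more in the mutant, but those would be effects of individual targets, which no single baseline could predict. They give her no reason to measure the baseline differently.

So I'd expect the mutant to reach mid-L4 at about the same time as N2, roughly two days after laying or a few hours beyond that. She should run the timing as planned and schedule imaging from the mutant's measured value.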